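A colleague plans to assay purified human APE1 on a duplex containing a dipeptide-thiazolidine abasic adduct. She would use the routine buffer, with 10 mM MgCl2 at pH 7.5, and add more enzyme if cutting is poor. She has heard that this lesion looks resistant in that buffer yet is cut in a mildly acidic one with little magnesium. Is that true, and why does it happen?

Yes, and high magnesium is the main cause. Micromolar APE1 barely cuts the adduct in her buffer, whereas about 20 nM cuts it slowly at 0.1 mM MgCl2 and pH 6.8. Restoring 10 mM magnesium abolishes detectable incision, while raising the pH alone merely weakens it. Even at low magnesium, extra enzyme stops helping, and the likeliest explanation is a slow step after binding. She should run both buffers, incubate saturating enzyme for up to 40 minutes, and confirm with a 3′ label that the cut fragment retains the peptide.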